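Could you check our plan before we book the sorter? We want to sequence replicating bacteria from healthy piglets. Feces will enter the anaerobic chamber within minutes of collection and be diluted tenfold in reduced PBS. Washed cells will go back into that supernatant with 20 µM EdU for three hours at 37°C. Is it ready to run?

Deterioration in storage is what people usually ask about, but your samples will be fresh. What stops me is that you need biosynthesis from a bath whose food value is untested. Where one necessary ingredient runs short, capable cells can seem idle. Isolated mouse muscle shows the danger: stretching raises protein synthesis in complete medium, but not detectably in buffer with glucose and amino acids, possibly because that is too meager.

Your diluted supernatant could limit DNA synthesis similarly, leaving little to sort and making the community appear inactive.

With mouse feces, such supernatant gives essentially no labeled cells, probably because it cannot sustain replication. Mixing it 1:1 with reduced BHI brings labeling close to that in pure broth. I can't promise the same for piglets, so run a pilot at 0, 25, 50, 75 and 100% broth, with no-EdU controls. Choose the lowest share that labels about as well as pure broth, and book the sorter from that measured fraction. Your sequences will then describe replication potential in culture, rather than growth in the piglet.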